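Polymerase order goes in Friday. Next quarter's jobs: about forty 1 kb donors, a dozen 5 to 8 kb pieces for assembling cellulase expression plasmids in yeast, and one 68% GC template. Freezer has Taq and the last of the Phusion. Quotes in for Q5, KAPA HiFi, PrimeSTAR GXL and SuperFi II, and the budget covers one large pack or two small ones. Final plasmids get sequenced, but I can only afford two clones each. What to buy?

I'd buy two small packs, Q5 and PrimeSTAR GXL. With only two clones per plasmid you want Q5's fidelity, but yeast assembly also needs intact overlaps, and long products can have incomplete ends despite looking right on a gel. GXL makes more errors, but is a reasonable first rescue for those and is excellent for long, difficult genomic targets. A 100-reaction pack gives 200 reactions at 25 µL, so you'll have plenty.

Use Q5 for the donors, with 0.5 µM primers, 200 µM dNTPs, 30 seconds of extension and the annealing temperature from NEB's calculator. Finish the Phusion on these too, and keep Taq for colony screening.

Start the 5 to 8 kb pieces with Q5, using 98°C for 10 seconds, annealing for 10 seconds and 72°C for 30 seconds per kb. About 25 cycles from 1 to 5 ng of plasmid keeps errors down. Treat with DpnI so that leftover template doesn't give you background colonies.

End loss is hard to predict, so re-amplify each purified, diluted long piece with 20-base primers matching its outermost bases, alongside a no-template control and an assembled plasmid if you have one. Remake failures from the original template with GXL and retest.

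For the 68% GC template, try Q5 with its GC enhancer and an annealing gradient, then GXL if needed. Order the standalone Q5, which includes the enhancer.

KAPA HiFi would be a good substitute if GC-rich templates become routine. SuperFi II could replace Q5 if it's cheaper.

To make your two clones count, screen every junction by PCR first, then send plasmids from separate yeast colonies for whole-plasmid sequencing. Two E. coli clones rescued from one yeast colony will usually share any mutation.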